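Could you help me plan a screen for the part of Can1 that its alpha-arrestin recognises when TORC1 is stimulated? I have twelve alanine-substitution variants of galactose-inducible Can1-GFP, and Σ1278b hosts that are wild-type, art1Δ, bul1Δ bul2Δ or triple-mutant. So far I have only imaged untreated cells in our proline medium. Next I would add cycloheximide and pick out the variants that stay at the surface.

Move the screen to ammonium first. On proline, cycloheximide internalises Can1 even without Art1, Bul1 and Bul2, so a variant that has lost its recognition site could still leave the surface and be discarded. The evidence for this bypass is limited, but you can check it with your triple mutant on both media.

Use minimal medium at pH 6.1 with 10 mM ammonium sulfate as the only nitrogen source. Complement auxotrophies genetically and omit arginine, lysine and histidine. Arginine transport exposes the Art1 site, and the other two may do so, which could make you map the wrong region.

Induce with galactose, add 3% glucose for an hour, then give 50 µg/mL cycloheximide for three hours. Score mean membrane fluorescence divided by mean internal fluorescence against untreated cells.

Start with unaltered Can1 in all four hosts. The ratio should fall only where Bul1/2 are present. Then screen for variants that reach the surface normally and keep a high ratio after treatment. These are candidates for lost Bul recognition, although removing a ubiquitin acceptor lysine could look the same.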